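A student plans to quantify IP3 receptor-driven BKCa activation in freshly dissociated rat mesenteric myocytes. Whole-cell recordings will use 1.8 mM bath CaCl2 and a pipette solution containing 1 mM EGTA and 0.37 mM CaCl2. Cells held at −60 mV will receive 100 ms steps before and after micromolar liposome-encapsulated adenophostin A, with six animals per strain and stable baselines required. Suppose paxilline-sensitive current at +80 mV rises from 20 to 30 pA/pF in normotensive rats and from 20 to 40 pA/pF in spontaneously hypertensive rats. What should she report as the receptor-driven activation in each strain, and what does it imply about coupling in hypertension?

Her pipette solution gives roughly 100 nM free calcium near pH 7.2, with modest buffering. EGTA at 1 mM binds too slowly to suppress calcium signals close to release sites, so it should not hide the response. It also leaves calcium free to rise, however, so a larger current could reflect more release, more calcium-sensitive channels or closer receptor–channel contact.

The liposomes are another consideration, because BKCa responds to membrane lipids. To explain the result, the vehicle would have to raise current by 50% in one strain and 100% in the other within a recording. That is less likely than an effect of this very potent agonist, although empty liposomes are the right check. Stable baselines make spontaneous run-up of that size unlikely.

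She should report adenophostin-evoked increases in paxilline-sensitive current at +80 mV of 10 pA/pF (50%) in normotensive rats and 20 pA/pF (100%) in hypertensive rats, subtracting any vehicle effect. With equal baselines, the response is twice as large in hypertension. If the strain-by-treatment comparison supports it, this indicates enhanced functional coupling from IP3 receptor activation to BKCa current. It does not establish tighter physical coupling, and repeating with BAPTA at matched free calcium would test how much depends on released calcium.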